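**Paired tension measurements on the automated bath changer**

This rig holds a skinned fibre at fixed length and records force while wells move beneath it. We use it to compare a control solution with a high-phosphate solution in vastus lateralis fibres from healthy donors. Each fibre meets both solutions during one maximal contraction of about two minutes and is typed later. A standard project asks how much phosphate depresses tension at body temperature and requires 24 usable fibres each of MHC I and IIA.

1. Plan for 37°C and about 5% exclusions in both types. Booking extra weeks because fast fibres are reputedly heat-sensitive wastes tissue, since damage seems to depend largely on attachment and movement.
2. Fix both ends with glutaraldehyde and put fresh T-clips on the fixed regions, so that the clips grip reinforced tissue.
3. Include 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol to sustain ATP and limit oxidation.
4. Set sarcomeres to 2.65 µm, activate once at 15°C, relax and reset the length. Keep every precaution, because their separate contributions are unknown.
5. Warm in relaxing solution over 1–2 minutes, re-zero force and pass through low-EGTA pre-activating solution. Randomise the test order to balance rundown.
6. Finish in the first solution to check stability, rejecting fibres that have lost over 10% of their tension.
7. Book 24/(0.95 × 0.35), or 73 fibres, because MHC I, at roughly 35% of fibres, limits progress. Book 78 to cover 12% exclusions.
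8. Log rejections by type, as these expectations rest on limited experience. If they clearly exceed 12%, examine fixation and handling before cooling.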